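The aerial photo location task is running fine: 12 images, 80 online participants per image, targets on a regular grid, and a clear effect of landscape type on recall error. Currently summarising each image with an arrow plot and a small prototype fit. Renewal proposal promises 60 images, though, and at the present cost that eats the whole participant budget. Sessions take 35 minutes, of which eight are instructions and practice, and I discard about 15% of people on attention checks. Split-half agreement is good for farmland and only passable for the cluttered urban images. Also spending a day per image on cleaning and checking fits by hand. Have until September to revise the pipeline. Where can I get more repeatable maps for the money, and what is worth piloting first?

I'd pilot serial reproduction, where one person's recalled location becomes the next person's target. Shared biases accumulate along each chain, so a kernel density estimate maps the attractors without hand fitting. Small prototype fits impose a count and can miss or merge regions, especially in cluttered scenes.

Try one farmland and one urban image, with about 500 randomly started chains of 20 steps each, extending them if the distribution is still changing. Smooth at about 0.04 of image size, trusting only peaks that survive splitting the chains and varying the smoothing. Fix and report viewing time, since brief exposures simplify maps.

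Compare against the grid at equal cost, splitting by whole chains, because savings aren't guaranteed. Screen responses before passing them on, since one stray click affects everything downstream. Keep the grid if your main claim concerns error size on a single recall.

Before paying anyone, subsample your existing data at 20, 30 and 40 people per half, smoothing the error vectors across neighbouring targets. That shows how few farmland needs and where urban images need more. If chains don't win, use this smoothed grid with recruitment stopping at a preset reliability, and offset the grid between participants to catch finer urban structure.

Cutting instructions to four minutes and exclusions to 5%, by reinviting reliable participants, would give nearly 30% more usable trials for the money. Interleave images within sessions, and script the cleaning and mapping now, validating against the arrow plots from your 12 finished images and inspecting only flagged failures.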